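Near-normal survival in infected mice depleted of both CD4 and CD8 T cells looks, at a glance, like proof that neither matters. But depleting either kind alone can lower survival. The reason is unknown; possibly the remaining cells do harm when unrestrained.

My other reading concerned receptors displayed on yeast. An outer portion cut off at the membrane can display and fold badly, yet improve when a short hydrophobic end is also removed. That leftover probably makes it aggregate inside the cell.

In both, stopping partway is worse than going further.

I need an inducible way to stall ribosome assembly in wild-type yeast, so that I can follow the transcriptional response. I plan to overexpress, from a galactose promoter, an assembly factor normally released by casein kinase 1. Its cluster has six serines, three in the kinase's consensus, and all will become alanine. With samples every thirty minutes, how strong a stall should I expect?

I've picked the most complete change as the most disruptive, although trouble caused by a remnant vanishes when the remnant goes. The serines left in a partial mutant correspond to the surviving T cells or the hydrophobic end, without any shared mechanism. They probably help keep the factor bound when its release signal is missing. Replace them too, and it can probably finish its job and drop off unaided. I may therefore see no stall, and mistake flat expression profiles for indifference to an assembly block.

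The six-alanine protein can behave normally where the consensus triple mutant is trapped, so the triple is my better candidate inhibitor. I'll clone both now, along with the triple plus one adjacent serine, and induce them beside the overexpressed wild-type factor. Inhibition of normal cells isn't guaranteed, so I'll sequence only after a construct shows slower growth, retention on gradients and delayed RNA processing.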